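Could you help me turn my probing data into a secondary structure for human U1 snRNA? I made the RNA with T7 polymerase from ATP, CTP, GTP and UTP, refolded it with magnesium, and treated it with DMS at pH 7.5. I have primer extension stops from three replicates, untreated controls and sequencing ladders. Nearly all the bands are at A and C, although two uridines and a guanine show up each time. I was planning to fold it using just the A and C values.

A hurried interpretation might label your two U bands as pseudouridines and send you after modifications that cannot be there. That possibility matters for RNA made in cells and probed near neutral pH, where reproducible U stops deserve mapping with the carbodiimide CMCT before anyone attributes them to structure. Even there, results vary between labs and each site needs checking. Your RNA was transcribed from the four ordinary nucleotides, so you can skip that assay and follow your plan.

1. Assign the bands against your ladders, remembering that reverse transcriptase stops one nucleotide before the methylated base.
2. Confirm that treated lanes retain plenty of full-length product. Heavy modification biases the signal toward the primer.
3. Quantify the bands, correct for loading and subtract the matched untreated signal. Leave positions with strong natural stops unassigned.
4. Normalize each replicate to its strongly reactive A and C positions, excluding outliers from the scale. Check that the replicates agree, then average them.
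5. Show the two U stops and the G stop separately in the profile, provided they consistently exceed background. They may reflect the local environment of ordinary bases, but they do not establish any particular fold.
6. Give the folding program the A and C values. Enter G, U, unassigned positions and the primer binding region as missing, since zero would imply measured protection.
7. Compare the model with your data and the accepted U1 structure. Reactive A and C residues should lie mostly in loops, bulges, linkers or helix ends. A silent base is not necessarily paired.

Report the result as the structure of the refolded, protein-free transcript in your buffer. If a helix that matters to you remains uncertain, disrupt it by mutation, restore it with compensatory changes, and probe both versions.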